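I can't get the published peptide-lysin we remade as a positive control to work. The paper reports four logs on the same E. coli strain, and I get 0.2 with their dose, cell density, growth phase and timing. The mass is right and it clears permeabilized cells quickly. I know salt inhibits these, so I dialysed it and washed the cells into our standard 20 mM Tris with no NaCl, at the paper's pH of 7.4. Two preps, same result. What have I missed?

My best bet is the buffer, the one main condition you haven't said you matched. A peptide-lysin can look inactive in salt-free Tris at pH 7.4, yet kill in HEPES at the same pH or in Tris at pH 8.0. Why is uncertain, but your Tris also has an ionic strength of about 17 mM, against 2 mM or less for water or 5 mM HEPES. That gap can matter for a lysin that depends on electrostatic binding and osmotic stress, and permeabilized cells wouldn't reveal it because they bypass the outer membrane.

Check what the authors' cells were washed and resuspended in, and what the enzyme was stored in. Look especially for EDTA, citrate or malate, since 0.5 mM EDTA can add several logs of killing. Then split one culture between their exact buffer, 20 mM Tris and HEPES each at pH 7.4 and 8.0, 5 mM HEPES at pH 7.4, water, and your Tris with 0.5 mM EDTA. Set the pH at assay temperature, since Tris made to 7.4 on the bench is near 7.0 at 37 °C. Sample at their time point and later, say six and 12 hours. Give each condition a control without enzyme. Keep the enzyme addition to 5% of the volume or less, or dialyse some into the HEPES, so you don't carry the Tris back in.

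If their buffer or another restores killing while untreated counts hold, confirm it in three cultures and use it for your positive control. Test your candidates across the same buffers, as their preferences may differ. If only EDTA works and the authors didn't need it, suspect peptide presentation next. A correct mass shows that you made what you designed, so compare that design with theirs, including the linker, tag position and residues left after cleavage. An extra tag ahead of an N-terminal peptide can block entry while leaving catalysis intact, in which case remove it or remake their exact construct.

If the constructs match, check the A260/A280 ratio. A value well above 0.6 to 0.7 suggests nucleic acid bound to the peptide, which nuclease treatment and a 1 M NaCl wash on the column should remove.

Failing that, ask the authors for some protein and their stock of the strain, and test both against yours. Ask how they stopped the reaction too, because killing that continues during dilution and plating can inflate a result.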